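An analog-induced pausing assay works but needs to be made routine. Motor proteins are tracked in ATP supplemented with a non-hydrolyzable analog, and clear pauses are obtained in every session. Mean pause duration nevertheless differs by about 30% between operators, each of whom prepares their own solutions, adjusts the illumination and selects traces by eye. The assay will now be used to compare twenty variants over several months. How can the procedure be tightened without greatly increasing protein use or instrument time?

Standardize the solutions, illumination and trace selection, and run a reference motor in every session. Start with selection, because it is a likely source of the gap and costs no protein to test.

1. Have every operator score the same few existing movies, blinded. If the 30% persists, analysis is responsible. If it vanishes, have them image one shared mix on the same day to separate solutions from instrument settings.
2. Replace selection by eye with one script, fixing the pause threshold, minimum duration and track quality criteria. Fit dwell distributions allowing for the detection cutoff and for pauses cut short by bleaching or the movie ending, since raw means are sensitive to both.
3. Prepare single-use aliquots of one nucleotide and magnesium premix for the whole study. Use one analog lot, neutralize the stocks, check concentrations by absorbance, and store at −80 °C. Share the assay buffer too. The analog:ATP ratio may affect pause length as well as frequency if a paused motor can rebind analog before ATP gets in. This depends on the motor, so check the reference once at half and double your ratio, at constant total nucleotide, and report durations with the ratio used.
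4. Fix the measured laser power, illumination angle, exposure and frame interval in a saved configuration. Check once at half power that pause duration is unchanged.
5. Record the temperature at the sample and hold it within about 1 °C, since a few degrees can shift kinetics by 30%. Also fix the time between mixing and imaging, as some oxygen scavengers acidify the buffer.
6. Run one lane of reference motor from a single frozen batch each session. Report variants both in absolute terms and relative to it, and investigate whenever it leaves the range set by your first five or so sessions.
7. Measure each variant on three separate days, in randomized order and across at least two operators. About 200 pauses per session gives roughly 7% precision for exponential dwells, so extra days help more than extra traces. Use sessions as your replicates.

Before starting, have everyone run the reference under the new procedure, aiming for agreement within 10 to 15%. If a gap remains, have one person do all the acquisition. Multichannel slides keep the reference's cost to a few minutes per session.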